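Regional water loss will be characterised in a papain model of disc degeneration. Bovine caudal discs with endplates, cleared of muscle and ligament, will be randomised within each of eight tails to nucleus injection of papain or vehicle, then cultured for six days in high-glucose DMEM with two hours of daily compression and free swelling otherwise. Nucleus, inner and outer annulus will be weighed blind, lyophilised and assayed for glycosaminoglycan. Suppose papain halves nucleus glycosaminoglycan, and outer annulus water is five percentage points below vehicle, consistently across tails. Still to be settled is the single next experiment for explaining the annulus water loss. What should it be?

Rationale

The choice of follow-up depends on which explanations could produce a difference this large. A fall from, for example, 65% to 60% water means about a fifth less water per unit dry mass. Variation between animals and weighing bias are poor candidates given randomisation within tails, blinding and consistency. Nucleus fragments migrating outwards are also inadequate, since they would have to add nearly a quarter to annulus dry mass.

Papain could instead reach the annulus and reduce its swelling pressure by releasing glycosaminoglycan. That remains possible, but inner and outer annulus glycosaminoglycan are already being measured, so an enzyme-tracing experiment would be premature.

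A mechanical explanation is attractive because a depleted nucleus holds less pressure and transfers compression to the annulus, squeezing water out. However, loading occupies only two hours a day, leaving twenty-two for recovery. Any such effect should depend strongly on loading and on when the tissue is collected, and cannot be assumed from nucleus depletion alone.

Those twenty-two hours raise another possibility. Discs freed from surrounding tissue and resting load take up water in DMEM, and the exposed outer annulus is well placed to do so, although some laboratories find a gain there and others do not. An intact, swelling nucleus may also stretch the annulus and alter its uptake. Vehicle discs are therefore not a measure of native hydration, and the papain discs could be drier because they gained less water, without having lost any. An endpoint comparison cannot distinguish these histories, which creates a real risk of explaining a loss that never occurred.

The next experiment should cross papain and vehicle with daily compression and no compression, within tails, with a fifth disc from each tail measured fresh. All cultured discs should be collected at the same point in the cycle as before. A gap that requires compression would support load transfer, whereas one persisting without it would indicate altered swelling, and the fresh value would establish whether water was lost at all. Confidence in this design is high, although the mechanism remains open.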